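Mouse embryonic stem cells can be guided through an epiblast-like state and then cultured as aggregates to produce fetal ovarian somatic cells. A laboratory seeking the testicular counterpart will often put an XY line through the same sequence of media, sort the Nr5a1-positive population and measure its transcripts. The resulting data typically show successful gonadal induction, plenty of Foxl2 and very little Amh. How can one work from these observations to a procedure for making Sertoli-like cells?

Add the WNT inhibitor IWR1 at 20 μM on day 4, alongside 20 ng/mL BMP4 and 2 ng/mL FGF9. This follows from how the cells acquire their identity.

First, the WNT activator CHIR99021 drives Nr5a1 induction, so the early treatment must remain. Second, WNT signaling favors ovarian fate in gonadal supporting cells, and XY chromosomes do not overcome the ovarian bias of this culture. Lingering CHIR99021 activity may contribute, although that is unproven. WNT therefore needs to be activated early and inhibited later.

Embryology might also suggest removing pro-ovarian BMP4, but functional Sertoli-like cells form with it present, and blocking it is untested. Raising FGF9 to 100 ng/mL cannot replace WNT inhibition. Nor should you assume that a customary 2 μM IWR1 dose suffices, since the minimum effective dose is unknown.

Use supplemented Glasgow's medium, preferably with 10% KnockOut Serum Replacement. Around day 8, sort Nr5a1-high, Sox9-high, PDGFRα-negative cells. Confirm that Amh rises and Foxl2 falls in Nr5a1-positive cells relative to a culture without IWR1.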